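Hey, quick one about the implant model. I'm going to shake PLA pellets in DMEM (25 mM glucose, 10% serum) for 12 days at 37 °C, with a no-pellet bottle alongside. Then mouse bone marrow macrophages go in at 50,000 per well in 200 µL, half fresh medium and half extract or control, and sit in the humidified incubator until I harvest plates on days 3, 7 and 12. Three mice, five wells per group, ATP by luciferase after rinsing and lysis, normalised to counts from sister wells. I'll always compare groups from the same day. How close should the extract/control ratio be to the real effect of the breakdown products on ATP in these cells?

On the face of it, it should be close. The control medium gets the same 12 days of warming and shaking, rinsing removes the extract before it can affect luciferase, the counts deal with differences in cell number, and same-day comparisons match the age of the cultures.

The thing that could undo it is fuel. If the extract makes the macrophages more glycolytic and you don't feed them, treated wells might run out of glucose first, and a late drop in ATP would then reflect starvation. For that to happen, though, they would have to use up nearly all of it, since uptake changes little until glucose falls to a few millimolar.

Assuming your fresh medium is the same DMEM, 200 µL at 25 mM gives you 5 µmol per well. At a rough 1 to 4 pmol per cell per day, spanning quiet to fairly active macrophages, 50,000 cells would use about 0.6 to 2.4 µmol in 12 days. That leaves roughly 13 to 22 mM at the last harvest, and more on days 3 and 7. Emptying the well would take about 8 pmol per cell every day from the start, or a large, sustained expansion in numbers, which your sister-well counts would show. The two groups may well finish at different glucose concentrations, but both should still have plenty.

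So the straightforward reading holds, and I'd run it as planned. Work out the extract/control ratio of ATP per cell for each mouse on each day, averaging the five wells and treating the three mice as your replicates. That should be a good estimate of the effect of this half-strength extract, within ordinary counting error and mouse-to-mouse variation.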